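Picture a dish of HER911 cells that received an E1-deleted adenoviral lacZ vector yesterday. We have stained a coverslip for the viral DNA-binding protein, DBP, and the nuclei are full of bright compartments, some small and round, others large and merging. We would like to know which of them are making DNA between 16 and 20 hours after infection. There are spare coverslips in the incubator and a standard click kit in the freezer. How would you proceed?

Many of you will say EdC and an azide dye. In HER911 cells, as in HEK293, that leaves the compartments near background even while the vector replicates. So give those four hours to 50 µM vinyl-deoxyuridine, or VdU. Fix, permeabilize, and stain DBP in far-red. Then apply fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for four hours at 37°C. Remember the probe as well as the nucleoside: it reacts quickly because it slips between the bases, and conventional tetrazines have failed here. Believe the signal when it overlaps DBP and exceeds an infected, stained control lacking VdU.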